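Collagen droplet assays are meant to tell whether immune cells steer towards an attractant. I read that the control, with attractant added equally everywhere, can still show outward movement, possibly because the gel soaks some up. Subtract it, and some real steering goes too.

Antiviral coatings can be shortchanged as well. Over long wet exposures, the bare steel used for comparison can remove most of the recoverable virus, leaving little for a coating to improve on. In each case, the chosen zero already contains an effect.

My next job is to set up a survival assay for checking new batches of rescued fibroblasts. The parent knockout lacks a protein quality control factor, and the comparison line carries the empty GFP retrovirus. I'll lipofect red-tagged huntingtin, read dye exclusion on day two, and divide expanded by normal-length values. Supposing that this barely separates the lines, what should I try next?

My zero would also be a treated sample, so any damage common to both treatments would be invisible. Normal huntingtin is my uniform droplet, or my steel. If it kills the unrescued cells nearly as well as the expanded form does, their ratio will sit near one, and I might discard perfectly good rescued batches. More DNA could simply hurt both arms.

I need to test the denominator first, since proteostasis-deficient cells can succumb to normal huntingtin or, with that GFP vector aboard, to the tag itself. I'll run both lines with reagent alone, tag alone and each huntingtin. After checking raw reagent-only survival, I'll divide every construct by that value within its line. If the controls drop only in unrescued cells, I'll judge batches by reagent-normalised survival and record all three constructs.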